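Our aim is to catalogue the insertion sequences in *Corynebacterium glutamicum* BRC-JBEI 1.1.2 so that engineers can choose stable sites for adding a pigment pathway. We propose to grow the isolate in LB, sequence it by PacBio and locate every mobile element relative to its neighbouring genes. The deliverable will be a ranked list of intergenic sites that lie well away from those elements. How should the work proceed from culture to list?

A long read can place a repeated element only if the original DNA molecule also carried unique sequence beside it. Mechanical lysis can cut molecules to below some 10 kb, reducing that evidence before any software sees it.

We will therefore open the cells with Zymolyase in mixed detergents. Although this isolate has no yeast glucan, the treatment gives DNA from which its genome assembles as one scaffold.

The pellet from 25 ml of saturated overnight culture will receive 30 units of Zymolyase 100T in 2 ml of 2 mM EDTA, 250 mM NaCl, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS and 2% (v/v) apiece of Tween-80 and Triton X-100. After 30 minutes at 50°C and then 3 hours at 37°C, we will recover DNA by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

Because subreads may average only a few kilobases, we will verify each annotated element against reads anchored in both flanks. We will then rank intergenic sites by distance from the nearest element and recommend only those in well-supported regions.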